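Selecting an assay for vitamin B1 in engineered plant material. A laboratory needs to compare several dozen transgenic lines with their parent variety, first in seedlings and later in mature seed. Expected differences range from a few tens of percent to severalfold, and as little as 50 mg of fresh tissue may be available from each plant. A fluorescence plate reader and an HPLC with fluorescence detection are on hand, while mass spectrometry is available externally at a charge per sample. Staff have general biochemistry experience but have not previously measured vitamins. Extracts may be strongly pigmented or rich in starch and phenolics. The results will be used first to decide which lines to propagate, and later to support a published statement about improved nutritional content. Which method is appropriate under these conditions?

Use HPLC with fluorescence detection after thiochrome derivatisation. It is sensitive enough for 50 mg and separates out interference that could obscure modest differences on a plate reader.

- Extract frozen, ground tissue in about ten volumes of cold 0.1 M HCl, protected from light.
- Oxidise with fresh alkaline ferricyanide, timed consistently, and separate on alkali-tolerant C18, with excitation near 370 nm and emission near 435 nm.
- Quantify thiamin and its mono- and diphosphates against standards. For seed totals, use hot acid extraction, then amylase and phosphatase.
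- Check spike recovery in each tissue, because phenolics suppress thiochrome formation, and include unoxidised blanks.
- Compare four to six plants per line with parents grown alongside.

Plates suit only rough screening for severalfold gains. For publication, include a certified flour reference material and consider LC-MS/MS confirmation of the finalists.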